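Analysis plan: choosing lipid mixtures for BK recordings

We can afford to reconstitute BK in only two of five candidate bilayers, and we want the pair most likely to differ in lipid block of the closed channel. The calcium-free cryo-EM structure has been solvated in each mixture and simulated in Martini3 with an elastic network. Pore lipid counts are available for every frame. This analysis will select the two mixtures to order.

Before ranking mixtures, we will count cavity water. Calcium-free BK usually dewets atomistically, but this model can stay wet, suppressing lipid entry and showing composition differences that may vanish on drying.

Each mixture will therefore run both wet and dry, with otherwise identical settings and weak backbone restraints. For dry runs, we will delete cavity water and repel only water with V = ½k(R − r)² inside R = 1.1 nm of the cavity centre.

Selection will follow the dry ranking, tentatively representing full closure. If replicas cannot separate the mixtures there, we will recommend no pair.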